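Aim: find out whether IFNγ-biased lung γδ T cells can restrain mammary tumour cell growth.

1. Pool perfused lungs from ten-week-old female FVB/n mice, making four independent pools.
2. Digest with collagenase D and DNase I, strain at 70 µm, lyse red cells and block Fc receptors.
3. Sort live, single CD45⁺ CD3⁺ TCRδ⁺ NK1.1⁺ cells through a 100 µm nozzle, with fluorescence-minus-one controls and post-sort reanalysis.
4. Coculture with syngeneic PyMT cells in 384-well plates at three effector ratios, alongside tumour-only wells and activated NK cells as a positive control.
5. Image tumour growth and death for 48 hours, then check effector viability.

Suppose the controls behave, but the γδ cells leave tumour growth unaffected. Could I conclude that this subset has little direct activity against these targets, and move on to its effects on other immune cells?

The meaning of a negative result depends on which cells reach the wells and whether they remain functional. Many mouse strains do not stain for NK1.1, but FVB/n does, so your gate should recover a real population. Requiring CD3 and TCRδ should exclude conventional NK cells, and collagenase D is relatively gentle on surface markers.

These cells will be scarce, but pooling lungs and using 384-well plates makes useful effector ratios plausible. Sorted γδ cells can die without cytokine support, although your final viability check would expose that. Sorting antibodies could also perturb receptor signalling, but bound antibody should turn over during 48 hours, so I would not redesign the sort for that reason. Activated NK cells will show that the targets can be killed and that the imaging detects it, though they cannot show what resting γδ cells would do after priming.

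The more substantial risk is treating NK1.1 as proof of IFNγ bias. That association is best established in C57BL/6 mice, and in Swiss-derived strains such as FVB/n the antibody may recognize a different, inhibitory member of the same receptor family. Fluorescence-minus-one controls and reanalysis establish staining and purity, but neither establishes function. Even a correctly enriched population will omit IFNγ-biased cells that express CD27 without NK1.1, so a negative result could easily be applied too broadly.

I would run the coculture as planned, with two precautions. First, stimulate an aliquot of the sorted cells with PMA and ionomycin to confirm that they make IFNγ rather than IL-17. Second, confine the conclusion to freshly isolated NK1.1⁺ lung γδ cells from tumour-free mice, at these ratios over 48 hours. If the cytokine profile holds and the effectors remain viable, I would be fairly confident that they have little direct activity against these targets in that state, and moving on to other immune cells would be reasonable. Activity after priming by cytokines or a growing tumour would remain an open possibility.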